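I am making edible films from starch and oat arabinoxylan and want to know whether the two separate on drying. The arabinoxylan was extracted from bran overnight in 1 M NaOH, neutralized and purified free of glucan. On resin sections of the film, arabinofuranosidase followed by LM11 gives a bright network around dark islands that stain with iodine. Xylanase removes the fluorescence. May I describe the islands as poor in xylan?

Yes, that reading is sound. Dark regions mislead in sections of oat grain, where native xylan can remain hidden after arabinofuranosidase, probably by acetyl esters, and needs urea and alkali to reveal it. Your polymer has already spent a night in 1 M NaOH, which removes those esters, so treating the sections again would have none to remove. You have also dealt with arabinose and glucan, and iodine independently shows what fills the islands. Keep your protocol, image several independently cast films at fixed settings, and report starch-rich domains within an arabinoxylan network.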